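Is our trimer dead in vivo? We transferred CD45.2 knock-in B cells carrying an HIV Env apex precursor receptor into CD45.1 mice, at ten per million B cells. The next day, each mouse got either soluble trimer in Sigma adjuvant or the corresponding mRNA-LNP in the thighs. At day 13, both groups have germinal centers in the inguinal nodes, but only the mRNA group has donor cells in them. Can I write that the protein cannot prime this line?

Not yet. Soluble apex trimer in Sigma adjuvant can recruit almost no rare precursors from muscle, yet prime them at the same dose intraperitoneally. Using the thigh for both groups may have given you a false negative. Host germinal centers don't show that the apex arrived intact, although structural damage remains an untested explanation.

Repeat with the protein given intraperitoneally, and read the spleen. Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, then inject all 200 μL a day after transfer. Keep mRNA in the thighs, and retain thigh protein as a route control.

Look for early priming at day 8 and compare formats at day 13. Report donor cells as a percentage of germinal center B cells, confirming specificity with trimer and epitope-knockout probes. Before believing another negative, check epitope-specific serum IgG and an intraperitoneal positive control at about 100 precursors per million.

Any remaining gap compares whole regimens, since route and tissue now differ too.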